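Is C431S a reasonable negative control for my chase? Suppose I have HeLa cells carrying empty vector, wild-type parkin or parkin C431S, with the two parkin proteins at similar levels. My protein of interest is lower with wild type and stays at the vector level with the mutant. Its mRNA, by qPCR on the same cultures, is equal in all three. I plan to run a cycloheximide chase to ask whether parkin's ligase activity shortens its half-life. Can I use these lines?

Best answer: Keep C431S and run the chase with the lines you have. This control becomes misleading when wild-type parkin lowers a target's mRNA and the mutant represses it less well, because the protein can then recover simply through having more transcript. Your mRNA is equal across vector, wild type and mutant, so transcript abundance does not explain your protein difference. Add cycloheximide, collect your time points, normalize each line to its own time zero, and compare the three half-lives as planned.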